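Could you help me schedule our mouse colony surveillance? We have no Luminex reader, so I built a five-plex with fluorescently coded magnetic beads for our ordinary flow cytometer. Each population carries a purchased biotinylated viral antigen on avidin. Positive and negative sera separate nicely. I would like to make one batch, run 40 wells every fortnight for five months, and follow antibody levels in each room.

Plan to freeze that batch in single-run portions as soon as it is loaded and blocked. Refrigeration suits bare beads, but avidin-captured antigens can gain or lose signal within weeks, whichever instrument reads them. One correction per run cannot undo opposing shifts.

Suspend each population in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Forty wells at 500 beads, plus 25%, means 25,000 per tube. Confirm that your cytometer collects at least 30 per population per well. Store the tubes, including spares, at −80°C in darkness, leaving one set refrigerated.

Your bead type needs its own check. After 24 hours, titrate serum positive for all five antigens in triplicate on thawed and refrigerated sets. Look for matching curves and CVs between conditions generally under 10%. Make small fresh batches of anything that fails.

Each fortnight, thaw, resuspend and combine one set, without refreezing. Include freshly thawed control serum and plot each antigen's linear-range signal, because the six-month frozen allowance is only one laboratory's working rule.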